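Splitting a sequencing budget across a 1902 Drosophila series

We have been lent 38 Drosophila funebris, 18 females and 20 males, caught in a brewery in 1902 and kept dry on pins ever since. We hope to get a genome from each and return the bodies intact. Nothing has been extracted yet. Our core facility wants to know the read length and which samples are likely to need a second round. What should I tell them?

Best answer: Most people would start by earmarking the second round for the males, since smaller flies begin with less DNA. I would earmark roughly four fifths of it for the females.

A milligram of male fly can be plenty for a good genome, even after 100 to 200 years. What seems to decide the outcome is the condition of the DNA. Larger bodies may take longer to dry, allowing more breakdown at the outset, however carefully they were stored later.

**Forecast.** Assume that a third to a half of females will be weak, which is six to nine of yours. Add a tenth of the males as insurance, which is two. Quote eight to eleven possible top-ups. If you must trim the project, retain males first, unless you need the X, which they carry once and cover at half depth.

**Extract.** Leave each undissected fly unshaken for two hours at 56°C in lysis buffer containing proteinase K.

**Pilot.** Ask for paired 50 bp reads, because the inserts will be only about that long. Begin at low coverage and adjust each library's share by its insert length, mapping fraction and duplicate rate.

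**Rescue.** When the full run finishes, list genomes with depth under 10× or breadth under 80%. Resequence those with unique molecules left to read. Persistently weak ones are generally still useful if you take the most frequent base at each position as a single allele.

**Screen.** Look at variants private to one fly. If they are clearly richer in A/T than those of modern flies, suspect deamination and keep them out of rare-allele analyses.

**Verify.** The evidence here is thin, and not every lab sees the pattern. Establish each fly's sex from its X-to-autosome depth ratio, near 1 in females and 0.5 in males. Then see whether your brewery females really have poorer autosomal data, and move the money if they do not.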